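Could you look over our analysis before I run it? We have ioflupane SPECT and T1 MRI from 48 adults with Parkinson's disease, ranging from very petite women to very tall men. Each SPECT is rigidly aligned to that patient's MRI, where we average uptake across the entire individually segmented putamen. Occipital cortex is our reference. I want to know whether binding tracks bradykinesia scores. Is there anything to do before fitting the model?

You can use your measurements as they stand. With that range of builds, I checked how you select voxels. When scans are affinely scaled to a template, small heads end up with oversized striata, because striatal volume rises only as about intracranial volume^0.4. Averaging a set number of hottest voxels then overstates their binding, and the remedy is to multiply that number by the native-to-template determinant raised to 0.6.

Your rigid alignment changes no volumes, and you average each patient's whole putamen. There is neither a stretch to compensate for nor a count to adjust, so I would proceed conventionally.

1. Inspect each overlay, since a displaced mask will lower measured uptake.
2. Calculate (mean putamen uptake / mean occipital uptake) − 1 for each hemisphere.
3. Pair each value with bradykinesia on the opposite side of the body.
4. Fit your model with age and sex as covariates, allowing for the two observations from each patient.
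5. Report the slope with its confidence interval, and mention partial-volume loss as an ordinary limitation of SPECT.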